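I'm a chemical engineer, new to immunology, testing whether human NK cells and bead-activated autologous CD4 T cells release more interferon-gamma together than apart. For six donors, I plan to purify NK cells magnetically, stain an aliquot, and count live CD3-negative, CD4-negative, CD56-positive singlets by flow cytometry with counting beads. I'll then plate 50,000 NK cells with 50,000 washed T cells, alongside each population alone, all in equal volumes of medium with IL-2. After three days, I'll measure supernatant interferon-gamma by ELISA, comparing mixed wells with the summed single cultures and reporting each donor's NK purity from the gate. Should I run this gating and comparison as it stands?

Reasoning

Taking the gate first, the question is whether excluding CD3 and CD4 could discard real NK cells. They can acquire membrane proteins from cells they contact, and some express CD4 after activation, so that might matter after three days with T cells. But you are staining a freshly purified aliquot before mixing. Very few resting blood NK cells carry CD4, and the exclusion helps remove contaminating T cells and monocytes. Any small counting error also carries equally into the mixed and NK-only wells.

Next is whether the summed single cultures make a fair baseline. Each population has the same cell number alone as together, and volumes match, so background-corrected concentrations should add if the cells behave independently. IL-2 stimulates NK cells, but it is present throughout. Washing removes interferon-gamma left from T cell activation, and any remaining activation beads go into both the mixed and T-only wells. Residual monocytes in the NK preparation could contribute to an interaction, though good purification makes that a small concern, and you are already reporting purity.

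The mixed wells do contain twice as many cells, so they could use up nutrients or IL-2 sooner. However, 100,000 starting cells for three days is an ordinary load in a typical 200 microlitre culture, and depletion would more likely shrink an increase than create one. NK killing of activated T cells is possible too, but that belongs to the net effect you are measuring. The ELISA cannot identify which population made the extra cytokine, and your question does not require it to.

I see nothing here likely to mislead you, so yes, run the gating and comparison as planned, treating the six donors as six paired comparisons of mixed versus summed release.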